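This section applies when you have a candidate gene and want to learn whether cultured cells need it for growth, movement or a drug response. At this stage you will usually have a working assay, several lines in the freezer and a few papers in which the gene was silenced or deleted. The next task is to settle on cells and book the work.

Most people first reach for a familiar line with a published knockdown. Yet such a line can contain almost none of the transcript, so make demonstrated expression a condition for starting.

1. Gather untreated or vehicle controls from several unrelated RNA-seq studies of each candidate line, because these were not selected for results about your gene.
2. Calculate parts per million as 1,000,000 × gene value / protein-coding total. Compare orders of magnitude, since counts, FPKM and TPM treat length differently.
3. Set aside lines consistently below about one, provided TBP is well detected. Silencing there will probably yield nothing or an off-target effect.
4. Test your stocks under assay conditions, since stocks vary and genes can be induced. Use intron-spanning qPCR with positive, no-template and no-reverse-transcriptase controls.
5. Read raw Ct values, because normalization hides faint signals. Be wary of the mid-thirties or a lag of about five or more cycles behind TBP.
6. Confirm protein with an antibody validated on positive and negative lysates, since bands can be nonspecific.
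7. Proceed where expression is clear, and otherwise change lines.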